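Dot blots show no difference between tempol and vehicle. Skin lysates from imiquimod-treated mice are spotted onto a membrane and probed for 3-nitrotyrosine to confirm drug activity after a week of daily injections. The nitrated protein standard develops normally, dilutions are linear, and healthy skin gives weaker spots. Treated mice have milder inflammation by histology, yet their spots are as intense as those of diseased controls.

Check the records for the gap between the last injection and euthanasia. If it was about a day, the signal has probably rebounded, because tempol suppresses skin nitration only temporarily. Respotting those lysates will not help.

Obtain new samples 30 minutes after dosing, treating vehicle controls identically and snap-freezing without delay. Compare the groups at that interval after normalizing for protein loaded. This timing is a starting point with limited support, so spot early and 24-hour samples together to confirm that it explains your problem.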